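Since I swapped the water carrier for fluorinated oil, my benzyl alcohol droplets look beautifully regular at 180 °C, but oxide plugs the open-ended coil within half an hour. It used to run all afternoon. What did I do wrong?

My best bet is that you removed something the water was doing for you. In an open-ended coil at 180 °C, water boils, and the steam probably drove the droplets along and kept the channel clear while the reaction continued inside them. An oil that stays liquid gives neater droplets but no such push.

I'd go back to water in a clean coil at your old pump settings, and let it boil. Don't add a back-pressure regulator to tidy the flow, since suppressing the boiling may bring the plugs back. If it runs all afternoon again, the carrier was the likely culprit.

If you need the oil, the same pump settings give a longer residence time and no evaporative cooling, so more oxide can form inside the coil. Try three to five times the total flow, or a shorter heated length, and halve the precursor concentration. Check the yield too, since the water may also have been hydrolysing your precursor.

The next possibility is that the droplets touch the wall once hot, however regular they look. Fluorinated oil only protects a surface that it wets preferentially, so glass or steel will foul, as will fluoropolymer carrying old oxide. Fit fresh PFA or PTFE of 1 to 1.5 mm bore, with no unions in the hot zone, and use at least three volumes of oil per volume of alcohol.

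Also check the oil's boiling point. FC-40 boils at around 165 °C and would lose its protective film in your coil. FC-70 or Galden HT230 would be more suitable. When using oil, dry your reagents as well, because leftover water can flash and merge droplets.

To tell these apart, time a droplet through the hot coil and compare that with coil volume divided by total flow. Arriving much too early means something is still boiling. Then cut open the plugged tube. Loose powder packed towards the outlet suggests too much reaction or aggregation, while an adherent crust starting near the hot inlet suggests wetting. If only the tip blocks, let it discharge under solvent.

If it still plugs with oil, add nitrogen through a tee to restore the fast sweep. With either carrier, fit a pressure relief upstream and secure the outlet in a vented receiver in the hood, because steam or a plug can release hot liquid suddenly.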